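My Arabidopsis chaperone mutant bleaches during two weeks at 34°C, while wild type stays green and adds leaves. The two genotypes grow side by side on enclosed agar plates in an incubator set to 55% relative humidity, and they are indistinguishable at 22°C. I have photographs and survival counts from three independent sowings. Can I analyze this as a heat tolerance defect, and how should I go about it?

Yes, analyze it as a heat tolerance defect. Humidity of at least 80% matters when Arabidopsis spends weeks above about 32°C in pots, where dry chamber air can stop growth at an otherwise tolerable temperature. Your seedlings are inside enclosed plates, whose agar keeps the air moist, so the incubator's 55% does not describe their surroundings and needs no adjustment.

Compare survival between genotypes within each plate, account for sowing as a block, and show the 22°C controls alongside. Report the result as sensitivity to 34°C on agar.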